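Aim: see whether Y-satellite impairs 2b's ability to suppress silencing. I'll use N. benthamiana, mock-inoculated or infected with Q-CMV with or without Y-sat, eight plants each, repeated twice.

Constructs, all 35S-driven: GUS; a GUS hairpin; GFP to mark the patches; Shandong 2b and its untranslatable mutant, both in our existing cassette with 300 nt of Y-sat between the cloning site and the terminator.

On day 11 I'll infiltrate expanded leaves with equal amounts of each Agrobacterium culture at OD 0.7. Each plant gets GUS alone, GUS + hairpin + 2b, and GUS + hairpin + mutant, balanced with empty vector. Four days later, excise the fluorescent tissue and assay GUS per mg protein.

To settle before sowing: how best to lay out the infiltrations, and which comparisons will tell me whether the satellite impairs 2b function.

The comparison requires similar amounts of 2b to be made with and without the satellite. Prior infection can reduce agroinfiltration efficiency, but both infected groups carry Q-CMV, and the GUS-alone patch on each plant accounts for general changes in expression. That effect should be modest and manageable.

The cassette poses a larger problem. Sequence between the cloning site and terminator is transcribed, so the 2b mRNA will carry 300 nt of Y-sat in its 3′ untranslated region. Replicating Y-sat generates very abundant siRNAs from both strands, and by day 11 these should already be loaded into Argonaute. They will target the 2b transcript specifically in satellite-infected plants, and newly made 2b is unlikely to protect against complexes already loaded. Less 2b will be made, GUS will stay more strongly silenced, and the result will resemble impaired suppression even if the protein works normally. GUS alone lacks the target and cannot reveal this, nor can the mutant, which makes no protein anyway.

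Both 2b constructs should therefore be recloned without the Y-sat sequence before the experiment. Then place all three mixtures as separate patches on the same leaf, rotating positions between plants, using leaves of matched age and keeping each component's density and the total OD constant. Within each leaf, express both hairpin patches relative to GUS alone, and take the ratio of the 2b patch to the mutant patch as the measure of rescue. The decisive comparison is rescue in Q-CMV plus Y-sat against Q-CMV alone, with mock plants confirming that 2b works. Check that the mutant patches remain well silenced in both infected groups, since the virus supplies its own 2b and could narrow the room for rescue. Reduced rescue with the satellite, at comparable Shandong 2b protein levels, would support impaired function.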